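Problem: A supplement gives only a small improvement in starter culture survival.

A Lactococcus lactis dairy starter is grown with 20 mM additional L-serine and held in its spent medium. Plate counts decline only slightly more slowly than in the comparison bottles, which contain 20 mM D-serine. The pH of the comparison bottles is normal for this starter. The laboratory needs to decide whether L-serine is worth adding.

The comparison bottles contain enough D-serine that it might affect survival itself. In yeast, such doses can prolong life without replacing L-serine nutritionally, and normal pH does not establish inactivity. Bacteria may respond differently, including being inhibited, so check directly.

Repeat with unsupplemented bottles and both isomers at 5, 10, 20 and 30 mM. Compare mean survival times, with confidence intervals, at each dose. Judge the supplement by L minus unsupplemented, and the control by D minus unsupplemented. L minus D shows only the stereospecific advantage, understating the benefit whenever both help.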